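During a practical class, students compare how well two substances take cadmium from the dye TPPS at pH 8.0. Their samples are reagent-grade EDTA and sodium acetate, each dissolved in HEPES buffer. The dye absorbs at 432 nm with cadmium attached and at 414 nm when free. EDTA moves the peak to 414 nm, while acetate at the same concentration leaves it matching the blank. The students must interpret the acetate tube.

**1. When can dye lose its cadmium without showing a 414 nm peak?**

This can happen when protein binds the freed TPPS and shifts its absorbance toward the red. Such samples need retesting with 0.1% SDS to suppress the interaction.

**2. Does the acetate tube need that treatment?**

No. It was made from a simple salt, buffer and reagent, so it holds no protein to conceal release.

**3. What should the students report?**

They should accept the comparison with the blank. Acetate removed no detectable cadmium from TPPS at this concentration, although weak binding remains possible.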